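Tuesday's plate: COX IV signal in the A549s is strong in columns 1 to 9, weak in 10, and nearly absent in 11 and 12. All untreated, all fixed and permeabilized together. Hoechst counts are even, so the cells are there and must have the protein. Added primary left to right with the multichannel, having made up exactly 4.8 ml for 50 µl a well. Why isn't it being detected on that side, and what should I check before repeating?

You most likely ran short of primary. 4.8 ml is exactly 96 times 50 µl, with nothing spare for what stays in the tube, reservoir and tips. As the reservoir emptied, the multichannel would have drawn partly air at column 10 and little else at 11 and 12. Those wells may also have dried during the incubation.

Think back to whether the last draws looked short or bubbly, and whether you made the secondary the same way, since running out of that would look identical. Then inspect whole wells in columns 10 to 12. Patchy staining, or a ring where liquid clung to the wall, supports low volume. Also check that Hoechst is sharp there, because a tilted plate can blur mitochondria while leaving nuclei countable. If refocusing by hand restores COX IV, reseat the plate and reimage.

The most direct test is to restain this plate, provided it has been kept in PBS at 4 °C. Give column 11 fresh primary followed by secondary, and column 12 secondary alone. If only 11 recovers, the primary ran short, and if both do, it was the secondary. If neither does, suspect drying damage or missed permeabilization and start a fresh plate. Don't pool intensities from rescued wells with the rest, as their staining history differs.

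For the repeat, make 6 ml of each antibody at the same dilution, use a V-bottomed reservoir, and check that the tips fill evenly on every draw. Before incubating, confirm that every well bottom is covered, then seal the plate. When you add treatments, spread them across the columns so that a pipetting gradient can't pass for a drug effect.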